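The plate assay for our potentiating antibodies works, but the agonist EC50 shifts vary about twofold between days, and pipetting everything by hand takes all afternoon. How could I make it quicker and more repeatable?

Prepare master dilution plates and transfer from them with an electronic multichannel or a borrowed 96-channel head. Rebuilding dilutions daily probably costs you both time and precision.

1. Make one batch of agonist series, about ten half-log steps, and freeze sealed single-use plates if it is stable. Aliquot antibodies once, and dilute in low-binding plastic with 0.1% BSA.
2. Use working stocks at 3 to 5 times final concentration, keeping transfers at 10 µL or more. Add cells and common reagents by repeat dispensing.
3. Put an agonist-only curve and a reference antibody on every plate, in duplicate. Calculate shifts within each plate so that daily drift largely cancels.
4. Fix the preincubation time, say 30 minutes, along with temperature and read time. If you use cells, standardize density and passage or use assay-ready frozen aliquots, since receptor expression can affect the shift.
5. Fit with a saved template and average shifts as differences in log EC50.

Run the reference on three days to check the improvement. If shifts still wander while the control EC50 holds, suspect antibody handling or incomplete equilibration. If both wander, look at the cells or receptor preparation.

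For routine ranking, titrate antibodies at a single agonist EC20, checked that day, and save full shift curves for the best candidates.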